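When you regress white matter diffusion MRI signal on myelin-stain dispersion alone, matching the slopes to model predictions attributes rising dispersion, with near certainty, to extra-axonal signal replacing intra-axonal signal. With other stain metrics in the regression, the same data point to fibre orientation dispersion. A single regression misleads because its slopes include the effects of correlated tissue features.

The two signal patterns look alike and differ mainly in the spherical mean, the signal averaged over directions. Swapping compartment fractions shifts this mean slightly, whereas dispersion leaves it unchanged.

Practical experience is that myelin dispersion rises as myelin density falls, and also tracks dispersion measured from the Nissl cell stain. A mean shift inherited from myelin density is therefore a possible cause, but one inherited from Nissl dispersion could also explain the switch. The following procedure works either way, but needs two stains registered to the MRI.

1. Measure myelin density, myelin dispersion, Nissl density and Nissl dispersion in each voxel.
2. Regress each shell's spherical mean and anisotropy on all four metrics together.
3. Use the myelin dispersion slopes to study fibre dispersion. Do not substitute Nissl dispersion, which maps to the fraction swap even in this regression.
4. Plot the measured pattern against the winning prediction, and report poor matches as unexplained. Candidate probabilities sum to one, so even a joint regression can give a poor match nearly 100%.

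To see whether an existing single regression is affected, compare it with the joint regression on identical voxels. If the winner changes or the slopes move beyond their uncertainty, use the joint result, provided its pattern matches. This detects shared variance without identifying the responsible metric. If the fits agree, unstained features or poorly measured stains could still bias both, so keep the result provisionally and treat any remaining mean shift as something besides dispersion.

The switch is established in fixed, partly lesioned macaque anterior white matter at b = 7 and 10 ms/μm². Run the comparison in other tissues or protocols, which may also be affected. Conventionally fitted dispersion still correlates with myelin dispersion without adjustment.

In similar data, a single regression suffices to link myelin density to intra-axonal fraction. It is also right when dispersion varies independently of other features, or when you only want to predict the signal. To decide which model parameter myelin dispersion reflects, regress on all four metrics together.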